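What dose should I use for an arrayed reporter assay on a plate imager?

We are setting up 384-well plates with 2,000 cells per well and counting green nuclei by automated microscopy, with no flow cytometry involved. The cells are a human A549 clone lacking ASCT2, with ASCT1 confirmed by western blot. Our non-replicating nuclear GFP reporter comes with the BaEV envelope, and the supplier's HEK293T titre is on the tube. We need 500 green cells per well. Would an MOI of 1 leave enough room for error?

Measure transduction on that exact clone before you fill any assay plates. The supplier's titre comes chiefly from ASCT2, and BaEV entry through human ASCT1 alone can be about a thousand times less efficient. Where the label predicts over a thousand green nuclei per well, you might find two. A western blot shows that ASCT1 is present but says nothing about how well it admits vector.

If the envelope is incidental to your assay, order the reporter with VSV-G and run the pilot with that. To evaluate the BaEV stock, take these steps.

1. Plate your clone, its parent and a line lacking both ASCT1 and ASCT2. Give each several doses, such as MOIs of 1, 3 and 10, with the same additives, spins and imaging thresholds.
2. Image enough wells to total about 100 green nuclei per dose on your clone. That could take fifty wells, so a blank triplicate tells you little. Image a similar number of control cells.
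3. Divide green nuclei by total nuclei and subtract the same ratio for the double knockout. Call the result f.
4. Compute r = −ln(1 − f)/MOI, the efficiency relative to the label. Use f = 1 − exp(−r × MOI) only between your lowest and highest doses.
5. Calculate the cells needed per well as 500/(f × recovery), where recovery is the share that remains attached and gets imaged. Even with full recovery, an f of 0.001 would require 500,000 cells, far more than a well holds.
6. If the numbers do not fit, change envelope, or enrich a few positives and expand them before plating. Check both transporters again, because those rare cells may not represent the clone.

The thousandfold figure is only a rough guide from few cell backgrounds. Your own counts should decide the design.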